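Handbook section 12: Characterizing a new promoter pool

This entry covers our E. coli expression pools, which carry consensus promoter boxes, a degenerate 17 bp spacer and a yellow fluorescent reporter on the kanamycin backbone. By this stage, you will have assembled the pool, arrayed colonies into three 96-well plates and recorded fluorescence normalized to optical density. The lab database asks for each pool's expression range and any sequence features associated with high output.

Complete these checks before filing either result. Most variants of a near-optimal promoter may never form colonies, so your plates can understate the range while looking normal. Steps 1 to 3 take priority.

1. Repeat the assembly beside a 15 bp spacer pool and a pool containing the degenerate region without boxes. Use matched DNA amounts, one batch of cells and replicate assemblies. These controls show what cloning delivers when transcription is low or absent.

2. Record survival as pool colonies divided by control colonies. A deficit larger than replicate variation points to selection. Arraying extra plates will not help, because lethal variants leave nothing to pick.

3. Sequence several dozen clones per pool. Check motif frequencies against the promoterless pool, which exposes synthesis bias, and against 1/4^k for k defined bases at one position. Contrasting bright and dim wells hides anything enriched in both.

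4. Remake the pool with weaker translation, and reclone the previous best promoter so that the scales can be compared. New promoters that beat it only under weak translation indicate protein burden. An unchanged top proves no maximum, since the harm may come from transcription or the transcript.

5. Hold each enriched motif constant in a fresh random pool and measure output. A motif can become common because it dampens transcription enough for cells to live, so do not list it as activating on frequency alone.

6. If there is selection and you need the whole range, try keeping transcription repressed until the assay, moving to single copy, or using an unrelated reporter. None is validated, so require yield and composition close to the controls.

7. While selection persists, enter the top value as "strongest recoverable in this construct; lower bound on the maximum." If both checks match the controls, ordinary sampling statistics apply. Check every new construct, because support for this procedure comes from a single host, vector and reporter.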